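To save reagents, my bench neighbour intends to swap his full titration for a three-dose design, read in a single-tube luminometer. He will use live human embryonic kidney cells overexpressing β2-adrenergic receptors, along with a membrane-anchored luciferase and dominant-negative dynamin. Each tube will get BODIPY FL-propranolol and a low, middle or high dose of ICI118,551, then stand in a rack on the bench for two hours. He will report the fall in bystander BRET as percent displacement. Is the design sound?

The two hours on the bench are the weak point. In these cells at room temperature, low doses of ICI118,551 push bystander BRET above the tracer-only level, even with internalization blocked. Changing the reader does nothing about that, and with only three doses he could easily mistake negative displacement for a pipetting error. Incubating cold restores ordinary one-site competition. He should keep his three doses, include tracer-only and tracer-free tubes to define the scale, and set the rack in ice for the full two hours before adding coelenterazine and reading.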